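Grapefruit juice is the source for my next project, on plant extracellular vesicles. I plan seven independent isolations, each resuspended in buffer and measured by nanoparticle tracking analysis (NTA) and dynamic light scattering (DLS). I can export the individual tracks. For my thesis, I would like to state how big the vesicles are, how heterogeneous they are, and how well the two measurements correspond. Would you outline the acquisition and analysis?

Make the number-weighted NTA distribution your starting point, and do not replace it with an intensity-weighted one simply because DLS weights by intensity. In extruded phosphatidylcholine vesicles, that conversion hardly reconciles the means and makes samples look more uniform than DLS does, with relative variance (RV) typically around 40% short of the polydispersity index (PDI). Its effect on extracellular vesicles is unsettled, so do not presume that it helps or borrow that figure as a correction. Calculate both versions as follows.

1. For each isolation, collect three 1 min DLS runs. Fit each by cumulants, so that you have replicate diameters and PDIs.
2. Collect three 30 s NTA videos. Discard short tracks, which widen the apparent distribution, and find each remaining track's mean squared displacement (MSD).
3. Fit the number distribution by iterative maximum likelihood. Begin with uniform bin fractions. For each track, multiply each fraction by the likelihood of the MSD at that size and normalize. Average over tracks to update the fractions. Repeat until chi-squared between observed and predicted MSD histograms changes by less than 1%.
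4. Calculate the mean diameter and RV, which is the variance divided by the squared mean.
5. Make a converted copy. For thin shells of radius r, multiply each fraction by r⁴[sin(qr)/(qr)]² and renormalize. Here q = (4πn/λ)sin(θ/2), using the buffer's refractive index and your DLS wavelength and angle. Recalculate the mean and RV.
6. Across the seven isolations, compare the means with the DLS diameters and both RVs with the replicate PDIs. Do not call an isolation monodisperse just because its converted RV is below 0.1.

Lay out the thesis table with both weightings beside DLS, number weighting first. Keep both where conversion comes as close to PDI or closer, and delete the converted columns if their RV proves consistently low and further away.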